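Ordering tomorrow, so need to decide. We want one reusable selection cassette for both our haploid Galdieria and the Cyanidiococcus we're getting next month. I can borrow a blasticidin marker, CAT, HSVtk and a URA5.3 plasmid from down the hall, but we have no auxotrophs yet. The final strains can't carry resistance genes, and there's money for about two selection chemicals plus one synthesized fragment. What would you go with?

I'd build a blasticidin marker fused to HSVtk, flanked by direct repeats so that it loops out. It needs no auxotroph and leaves no resistance gene. Blasticidin selection and HSVtk removal are established in haploid Galdieria, whereas CAT is a less certain choice across both organisms.

Order blasticidin S tomorrow. Start around 100 µg/mL for Galdieria, and run a kill curve up to about 1 mg/mL for Cyanidiococcus. Spend the synthesis on the fusion's coding region, codon-adjusted for both hosts, unless the borrowed genes already suit them. Amplify promoters, terminators, roughly 1 kb arms and 500 bp repeats from each host, since promoters may not transfer.

Plan on two counterselection drugs. Ganciclovir works in Galdieria but barely inhibits Cyanidiococcus, which needs 5-fluorodeoxyuridine (FUdR) instead. Don't assume FUdR will cover Galdieria too. Buy ganciclovir plus the smallest vial of FUdR, or beg some, since at 10 µg/mL, 10 mg makes a litre. That dose is for haploid Cyanidiococcus with CAT-HSVtk, so check twofold steps around it with your fusion. Most transformant cells should die within a week while wild type survives, and recombinants should grow out at about three weeks.

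Borrow all four plasmids anyway. CAT is a good backup for Cyanidiococcus, and URA5.3 with 5-FOA and uracil is the fallback if no TK drug works. That route means isolating an auxotroph in each species and restoring the gene at the end.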